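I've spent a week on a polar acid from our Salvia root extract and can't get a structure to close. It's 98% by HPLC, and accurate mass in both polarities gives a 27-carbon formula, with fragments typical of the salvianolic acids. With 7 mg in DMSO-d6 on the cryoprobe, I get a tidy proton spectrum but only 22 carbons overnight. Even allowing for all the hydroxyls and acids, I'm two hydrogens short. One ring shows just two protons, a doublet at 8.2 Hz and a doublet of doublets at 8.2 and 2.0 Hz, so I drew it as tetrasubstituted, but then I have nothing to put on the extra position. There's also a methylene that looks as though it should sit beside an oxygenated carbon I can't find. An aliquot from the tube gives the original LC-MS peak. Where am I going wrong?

That ring is almost certainly trisubstituted. The 2.0 Hz splitting needs a meta partner, so there is a third proton you aren't seeing. Your other missing hydrogen is probably the oxygenated methine beside the methylene. In DMSO-d6, these acids can lose aromatic and oxymethine signals to broadening, carbons included, so your counts are only lower bounds.

The cause is uncertain, but may be exchange between conformations or hydrogen-bonded states, perhaps involving a partly ionised acid or aggregation. Next is trace paramagnetic metal bound at the carboxylate or catechol. Either can leave the remaining signals tidy and the LC-MS unchanged.

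First add a few microlitres of D2O to the same tube and rerun the proton. The hydroxyl signals will vanish, but look for peaks that appear. Turn up the vertical scale around 4 to 5.3 and 6.5 to 7.3 ppm, and count even broad singlets. Check an HSQC for simple overlap. If signals are still missing, run the proton, HSQC and HMBC at 50 to 60 °C, where sharpening favours exchange, and read the carbon shifts from the cross-peaks. Then assign the rings, using NOESY for any ether link that HMBC misses.

Failing that, cool, add 2 to 5 µL of TFA and repeat. If the two protons appear, collect HSQC and HMBC in that tube promptly. If they don't, dilute with water, add a little EDTA, acidify and load onto C18. Wash with dilute acid, elute with acetonitrile, dry and rerun in methanol-d4 or acetone-d6.

Hold off on another overnight carbon until the proton count is right. If your formula is C27H22O12, compare with lithospermic acid and its isomers first, ideally by co-injection, as you may have a known compound.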